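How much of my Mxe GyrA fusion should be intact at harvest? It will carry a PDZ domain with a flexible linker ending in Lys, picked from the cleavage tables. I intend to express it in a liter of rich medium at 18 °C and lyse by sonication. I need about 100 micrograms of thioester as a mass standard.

A junction picked for easy cleavage raises the possibility of early cleavage, because a labile bond needn't wait for your reagent. At 25–37 °C, Lys can lose nearly half to hydrolysis in the cell. Under those conditions Gly, despite its ranking, is a good first choice, as it can lose under 10% and still thiolyze well. Labs disagree on this, so verify it if you ever design for warm expression.

Those heavy losses depend on warmth, though, and you are expressing at 18 °C. Expect roughly 90% intact, with some variation by protein. Cold lowers expression, but you need very little.

Keep the Lys, bind to chitin without thiols, and cleave as usual with 200 mM MESNA at pH 7.4 for at least 12 hours at room temperature.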